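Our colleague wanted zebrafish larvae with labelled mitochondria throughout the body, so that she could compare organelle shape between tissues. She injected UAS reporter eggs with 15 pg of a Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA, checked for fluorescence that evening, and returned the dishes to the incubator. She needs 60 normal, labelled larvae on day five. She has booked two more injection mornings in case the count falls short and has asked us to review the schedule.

The extra mornings should go to a different construct. At this dose, Gal4-VPR expressed everywhere through Tol2 can be expected to kill virtually all embryos by day five, however promising they look on the first evening. Any that remain probably express little driver. Most embryos tolerate QF-VPR under the same conditions, which implicates the DNA-binding part of Gal4. We recommend the following steps.

First, switch to QF-VPR and put the mitochondrial marker under QUAS. The original QF owed its toxicity largely to a middle domain that QF-VPR lacks. If the UAS stock is indispensable, test Gal4-VPR under a heat-shock or tissue-specific promoter. Much lower doses can also be tried, but no safe ubiquitous dose is established, and the milder KalTA4 is not a dependable fix.

Second, inject 1, 3, 7.5 and 15 pg, using about 100 embryos per condition from three clutches. Keep 25 pg of transposase mRNA in every mix, because omitting it can make a lethal driver look safe.

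Third, add one group with transposase alone and another with transposase and a frameshifted driver. If both stay healthy, losses with the intact driver come from its protein.

Fourth, classify larvae daily as normal, deformed or dead through day five. Check that the normal ones are bright enough for mitochondria to be resolved in each tissue of interest.

Fifth, divide 60 by the proportion of injected embryos that are both healthy and labelled, then add a margin. If that proportion were one quarter, she would need 240 and might inject 300. A proportion close to zero calls for another redesign.

Finally, if she later wants a permanent line, she should use inducible or tissue-specific expression even with QF-VPR, and check labelling again in the offspring. The evidence for exact dose limits is narrow, so her own pilot should decide them.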